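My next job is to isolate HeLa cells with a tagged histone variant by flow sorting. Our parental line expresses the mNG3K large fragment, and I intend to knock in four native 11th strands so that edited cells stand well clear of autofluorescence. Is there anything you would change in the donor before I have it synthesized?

Test the array first, because native mNG3K repeats amplify poorly. In its relative mNG3A, four strands on HeLa H2B give only about a third more signal than one. The fix there is to substitute one or two aspartates for each Asp-Met-Met tail, optionally with tyrosine at position 12. That may or may not carry over to mNG3K, so run those four-copy variants through your cytometer beside one and four native strands, normalized to a co-expressed fluorophore. Check for aggregates by microscopy. Order the brightest clean variant that beats the native array, or a single strand if no array helps appreciably.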